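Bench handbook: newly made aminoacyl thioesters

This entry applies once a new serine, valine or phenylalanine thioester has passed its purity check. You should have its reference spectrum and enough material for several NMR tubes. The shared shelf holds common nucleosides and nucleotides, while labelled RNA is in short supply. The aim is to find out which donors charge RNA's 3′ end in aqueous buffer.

1. **Choose unprotected adenosine as the acceptor.** It reacts comparably to the phosphodiester-bearing end of RNA. AMP seems a closer match but risks false negatives, probably because its additional charge lowers the diol's acidity. Competition from adenosine's 5′-hydroxyl is slight.
2. Combine 20 mM adenosine and 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature. Use 2 mM adenosine if it will not dissolve. Leave the donor's amine free, because N-acylation blocks the reaction.
3. Monitor by proton NMR for at least 24 hours, as product builds slowly. Report the combined H1′ integrals of both monoesters and the bis-ester over the H1′ total.
4. Include 2′-deoxy and 2′,3′-dideoxy controls. Near-blank results show that the diol is responsible.
5. Set up one AMP tube. Other groups' results are mixed, so check the penalty under our conditions.
6. Retest hits on labelled duplex RNA, since pairing suppresses internal acylation. Run cold denaturing gels near pH 5 to keep the esters intact, with a 3′-phosphate strand as the negative control.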